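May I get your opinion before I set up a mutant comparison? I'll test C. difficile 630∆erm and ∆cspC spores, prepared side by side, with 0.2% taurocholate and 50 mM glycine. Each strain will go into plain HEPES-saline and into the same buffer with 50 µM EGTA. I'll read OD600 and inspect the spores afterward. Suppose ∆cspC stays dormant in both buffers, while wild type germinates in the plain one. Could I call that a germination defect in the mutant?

Yes, you could. The comparison that supports it is the one in plain buffer, where wild type germinates and the mutant doesn't.

Dormancy would be hard to interpret if you had only the EGTA wells. In this background, the chelator begins to inhibit at 2–10 µM, although the spores need no added calcium to respond to taurocholate and glycine. A depleted buffer can thus make competent spores look defective, or be mistaken for evidence that calcium is a required co-germinant.

Your mutant's failure would persist with no depletion at all, beside a positive control showing that the buffer and germinants work. EGTA can't explain dormancy in wells that never contained it. The result would also fit the known behavior of ∆cspC spores, which serve as nongerminating controls in this assay.

Normalize each trace to its starting OD600, compare the strains across your unchelated replicates, and check that the microscopy agrees. You don't need a chelator titration or calcium add-back for this conclusion. With the pattern you describe, go ahead and report the defect.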